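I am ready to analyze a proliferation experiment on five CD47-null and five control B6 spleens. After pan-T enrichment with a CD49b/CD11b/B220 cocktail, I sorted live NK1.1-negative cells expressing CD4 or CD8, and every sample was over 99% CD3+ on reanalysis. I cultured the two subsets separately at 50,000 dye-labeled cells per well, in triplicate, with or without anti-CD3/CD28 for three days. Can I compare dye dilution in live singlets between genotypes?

The standard analysis treats every live cell in the well as a T cell, which fails when the product of a CD49b/CD11b/B220 depletion goes straight into culture. Immature NK cells slip through that step, are more plentiful in CD47-null spleens and divide alongside the T cells. Your sort excluded them, and reanalysis confirmed the purity of both genotypes. Equal cell counts therefore meant equal T-cell counts, and you can proceed as you intended.

Gate live singlets, keeping the scatter gate wide enough to include blasts. Locate the undivided peak from each mouse's unstimulated wells, and apply the same gating rules throughout. For CD4 and CD8 cultures separately, report the fraction of harvested cells that have diluted the dye. If generations resolve well, divide the events in generation i by 2 to the power i to estimate their starting cells, and calculate the share of those that divided.

Average the triplicates so that each mouse contributes one value per subset. Then report the genotype difference with a confidence interval, alongside viability.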